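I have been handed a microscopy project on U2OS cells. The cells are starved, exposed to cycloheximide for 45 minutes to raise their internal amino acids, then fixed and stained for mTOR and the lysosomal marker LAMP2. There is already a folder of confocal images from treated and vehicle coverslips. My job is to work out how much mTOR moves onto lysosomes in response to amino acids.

Those 45 minutes without translation worry me. GATOR1 opposes lysosomal recruitment of mTORC1, and its NPRL2 subunit has a half-life around 15 minutes when tagged and overexpressed. At that rate I would have an eighth left, so recruitment could reflect a missing brake as well as extra amino acids. Native NPRL2 might be more durable, which I can check by blotting a drug time course with a validated antibody.

I will starve fresh coverslips for 50 minutes, restore amino acids for 10 without cycloheximide, and score colocalization against mock-treated starved cells.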